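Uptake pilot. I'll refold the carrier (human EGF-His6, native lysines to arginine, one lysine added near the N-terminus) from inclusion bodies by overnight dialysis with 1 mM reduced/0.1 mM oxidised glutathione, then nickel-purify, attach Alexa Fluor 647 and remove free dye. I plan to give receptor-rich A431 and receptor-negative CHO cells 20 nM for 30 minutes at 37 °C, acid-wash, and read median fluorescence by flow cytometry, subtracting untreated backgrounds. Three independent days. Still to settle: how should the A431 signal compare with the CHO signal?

The comparison depends on the modified protein still folding and binding like EGF. Glutathione refolding works best for small, soluble proteins whose native disulfides form without help from a propeptide or partner. Mature EGF, with three disulfides and no need for glycosylation, fits well. Nickel purification will retain some wrongly paired forms, but even if only a quarter were active, the resulting 5 nM would still drive substantial uptake.

The substitutions and tag could weaken binding. However, replacing the two native lysines with arginine preserves charge and leaves key receptor contacts such as Tyr13, Arg41 and Leu47 intact. EGF also tolerates terminal extensions, and conventional fluorescent EGF is labelled at its N-terminus, the region targeted here. Taking a rough native dissociation constant of 2 nM, even a tenfold loss would give about half occupancy at 20 nM. Erasing the contrast would probably take a loss of a hundredfold or more, which these changes are unlikely to cause.

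The readout also relies on low nonspecific uptake and retention of internalised dye. Alexa Fluor 647 is hydrophilic and stays fluorescent in acidic endosomes, and fluid-phase uptake at 20 nM should be small. A431 cells carry roughly one to two million receptors each, so even a modest fraction internalised in 30 minutes gives a large signal after the acid wash removes most surface ligand.

A431 should therefore be much brighter than CHO on all three days, plausibly by roughly tenfold or more, with CHO close to its untreated background. Both corrected medians should be reported, since a near-zero CHO value makes the ratio unstable. The pilot can proceed as planned. Competition with excess unlabelled EGF would confirm receptor dependence, although neither result would establish that the carrier has exactly native affinity.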